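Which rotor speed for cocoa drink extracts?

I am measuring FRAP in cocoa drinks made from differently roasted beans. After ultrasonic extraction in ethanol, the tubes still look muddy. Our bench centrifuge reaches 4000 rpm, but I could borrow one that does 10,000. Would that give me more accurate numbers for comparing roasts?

Changing when you remove the solids is likely to matter more than changing the speed. Even after ultrasound, a pellet can hold reducing compounds, and whatever you discard never meets the FRAP reagent. A hard spin can lose at least as much as a filter.

Shake the extract and take your aliquot while it is still muddy. Add reagent and allow the full incubation, which probably lets material on the particles contribute. Only then push it through 0.22 μm Nylon 66 and measure straight away. Stagger the starts because filtering is slow, and process standards and reagent blanks the same way.

Cocoa is coloured, so include a filtered sample blank without colour reagent. Also read a reacted standard with and without filtration to see whether the membrane holds dye.

Clearing beforehand can reduce FRAP by roughly a tenth to a third, though that range is not established for cocoa. Test both orders on your lightest and darkest roasts. If the difference is negligible, clearing first is fine.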